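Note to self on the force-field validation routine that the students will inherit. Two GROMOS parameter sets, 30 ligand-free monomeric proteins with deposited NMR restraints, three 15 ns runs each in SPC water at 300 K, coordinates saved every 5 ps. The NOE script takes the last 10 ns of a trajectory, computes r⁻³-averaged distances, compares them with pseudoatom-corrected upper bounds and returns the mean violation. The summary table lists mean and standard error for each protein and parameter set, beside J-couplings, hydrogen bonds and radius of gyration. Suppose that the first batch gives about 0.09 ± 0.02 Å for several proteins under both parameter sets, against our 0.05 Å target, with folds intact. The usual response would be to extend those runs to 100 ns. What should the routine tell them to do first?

Extending from 15 to 100 ns costs nearly seven times as much in total, so I want to be sure that 0.09 Å means what it seems to. The folds are intact, which argues against gross instability. Pseudoatom corrections are already included, and there are no missing ligands or partners to explain unsatisfied restraints. Saving every 5 ps gives 2,000 frames per analysis window, which is ample. Switching to r⁻⁶ averaging would lower the violations, but r⁻³ is a defensible convention on this timescale, and changing it to meet a target would prove nothing.

Similar results from both parameter sets could reflect shared force-field error, troublesome restraints or the shared analysis. The script takes one trajectory at a time, and the table reports a standard error, so it appears that I am averaging three separately calculated violations. Yet an NOE reports on an ensemble, and individual runs need not each satisfy its bound.

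The order of operations matters here. Suppose, for illustration, that a pair has a 4 Å bound and effective distances of 3, 5 and 5 Å in the three runs. Scored separately, its mean violation is 0.67 Å. Pooling the r⁻³ averages gives about 3.84 Å and no violation. With equal weights, pooling can only lower the mean violation or leave it unchanged. How much it helps depends on whether the runs sampled different conformations, so I cannot promise that it will reach 0.05 Å.

I am confident this comes first, since it is the appropriate comparison and needs no new simulation. The routine will tell the students to pool the last 10 ns of all three runs for each protein and parameter set, average r⁻³ over that combined ensemble, and only then calculate distances and violations.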